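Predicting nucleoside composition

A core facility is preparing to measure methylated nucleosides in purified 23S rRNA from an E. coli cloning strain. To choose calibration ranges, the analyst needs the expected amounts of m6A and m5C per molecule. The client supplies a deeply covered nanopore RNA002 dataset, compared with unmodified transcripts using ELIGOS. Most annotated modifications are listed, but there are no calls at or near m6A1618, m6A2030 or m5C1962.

The natural first estimate is zero for both nucleosides. That estimate assumes each site would have been called if modified. In wild type, however, this workflow normally detects A2030 while missing A1618 and C1962. Even chemically identical sites must be judged separately.

Keep the wild-type contribution provisionally for every undetectable site, and subtract only supported losses. Here, the working prediction is one m5C and, if A2030 is wholly unmethylated, one m6A per molecule, about half the normal m6A content.

Because laboratories report mixed results, check detectability by processing the parent identically. Then compare error rates within about five nucleotides of A2030. Agreement with the unmodified transcript supports loss of RlmJ methylation, an intermediate value suggests a reduction, and agreement with the parent suggests a threshold artefact.

These rates are only semiquantitative, and two sites remain undetermined, so the standards should span zero through the full wild-type amounts. A halved m6A measurement will not identify the affected position. That requires SELECT or oligonucleotide mass spectrometry.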